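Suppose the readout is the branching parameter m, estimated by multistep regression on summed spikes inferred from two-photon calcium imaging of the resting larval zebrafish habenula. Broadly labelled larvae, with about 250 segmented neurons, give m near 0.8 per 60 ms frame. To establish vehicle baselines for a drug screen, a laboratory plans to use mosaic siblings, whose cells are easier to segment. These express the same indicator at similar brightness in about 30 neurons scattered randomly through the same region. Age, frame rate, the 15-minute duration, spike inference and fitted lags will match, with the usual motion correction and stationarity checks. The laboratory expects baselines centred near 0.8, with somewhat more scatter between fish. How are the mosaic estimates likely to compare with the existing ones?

The reason to expect 0.8 is that multistep regression tolerates subsampling. It fits how the autocorrelation of summed activity decays with lag, and watching fewer neurons should lower that curve without changing its decay rate. Random labelling avoids picking one local cluster, and 15 minutes gives 15,000 frames for a decay time of about 270 ms, so neither placement nor duration looks troublesome.

But what are we actually summing? Each trace contains shared network activity plus that cell's own fluctuations, including spike inference errors. If those were independent from frame to frame, they would only lower the curve, and we'd be fine. Yet deconvolving a slow, noisy calcium signal tends to spread an event over neighbouring frames, which gives the errors a decay of their own. The fit can't tell that from propagation.

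Would matching the pipeline cancel this? It keeps the error per cell similar, but the mixture changes. Shared covariance grows roughly with the square of the cell count, while private covariance grows linearly. Going from 250 cells to 30 therefore gives the private part about eight times more relative weight. If it made up a tenth of the short-lag covariance before, it would make up nearly half now. Easier segmentation might reduce errors, but at similar brightness I wouldn't count on an eightfold improvement, and motion and stationarity checks won't catch this.

Which way would it push? Errors lasting a frame or two steepen the early decay and pull m down, as would any reduction in shared neuropil signal that is slower than the network. Long single-cell bursts or unremoved indicator tails could push it up, though I think brief inference errors are the likelier influence.

So I'd expect the mosaic estimates to be shifted, probably below 0.8, as well as more scattered, even with identical circuit dynamics. Before adopting that baseline, I'd rerun the same fit on random 30-cell subsets of the existing recordings and use their distribution as the provisional expectation.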